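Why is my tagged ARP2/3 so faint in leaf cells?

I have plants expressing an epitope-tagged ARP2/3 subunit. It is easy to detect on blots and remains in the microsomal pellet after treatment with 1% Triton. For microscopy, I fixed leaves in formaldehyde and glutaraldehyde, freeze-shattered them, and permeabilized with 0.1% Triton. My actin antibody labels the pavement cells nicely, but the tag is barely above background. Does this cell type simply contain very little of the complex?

You may be washing it away. The actin staining shows that antibodies got in, but aldehydes can leave ARP2/3 extractable, however well it resists Triton in microsomes.

Anchor it with MBS, an amine-to-thiol crosslinker, both before and during fixation. Dilute Triton is then tolerated. Switching to saponin is an untested substitute.

Work at room temperature in PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) containing 0.05% Triton. Dilute MBS from dry DMSO at the last moment, and exclude Tris, glycine and thiols, which consume it.

1. Soak the leaves for 20 minutes in 400 µM MBS without aldehydes.
2. Transfer them for one hour to 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. Wash twice for 10 minutes, then shatter, permeabilize, quench with 50 mM glycine and stain.

The evidence is qualitative and comes from one laboratory, so image tagged and untagged leaves, with and without MBS, at identical settings. Granular signal that appears only in tagged, MBS-treated leaves would point to extraction.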